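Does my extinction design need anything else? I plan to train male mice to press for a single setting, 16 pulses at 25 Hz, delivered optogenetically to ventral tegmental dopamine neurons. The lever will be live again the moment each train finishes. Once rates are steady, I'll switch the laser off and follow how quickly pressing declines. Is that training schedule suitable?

An extinction curve arises when a mouse that has been pressing rapidly for stimulation stops receiving it and slows down. What you need is a steady starting rate with plenty of room to fall, and your schedule provides it.

Immediate re-arming causes trouble when the aim is to rank train lengths. At 25 Hz, mice press similarly for 4, 8 and 16 pulses, and a 1 s lockout after each train separates them. Anyone making that comparison should check both schedules locally, since results differ from lab to lab.

You, however, are using one train and then removing it. That drop is large and clear with immediate re-arming, so there is no reason to add a lockout.

Record each animal's stable baseline, turn off the laser and leave everything else the same. Count presses in consecutive, equal time bins, and plot them against time since switch-off alongside the baseline. Go ahead with the design you have.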